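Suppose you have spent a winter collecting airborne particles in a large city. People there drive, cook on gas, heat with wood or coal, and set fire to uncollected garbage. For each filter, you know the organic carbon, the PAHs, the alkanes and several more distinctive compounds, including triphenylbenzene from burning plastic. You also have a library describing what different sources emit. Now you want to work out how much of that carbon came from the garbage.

Keep gas in your base mass balance, even though no compound uniquely identifies it. Why bother with perhaps two percent of the carbon? Because that carbon can be loaded with PAHs, and something has to explain them. Without gas, garbage may swell by about half, with triphenylbenzene simply outvoted by the shared markers. Your fit statistics scarcely change, and your unexplained carbon falls, so you might even think you have done better. We have little evidence on how widely that size holds, so run your own data both ways.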